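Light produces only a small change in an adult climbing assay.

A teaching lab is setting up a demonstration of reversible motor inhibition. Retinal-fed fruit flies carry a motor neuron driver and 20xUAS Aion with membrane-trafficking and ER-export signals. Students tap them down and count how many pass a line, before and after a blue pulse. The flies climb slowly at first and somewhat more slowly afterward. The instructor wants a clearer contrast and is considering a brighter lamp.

Compare unlit experimental flies with driver-only and effector-only controls before changing the lamp. Match their age and retinal feeding. Heavy expression of Aion with these signals can impair behavior without activation, leaving little for light to remove. A brighter pulse cannot restore that missing baseline.

If the controls climb better, exclude stray light during housing and handling, since even dim classroom light can open Aion over minutes. Apply 595 nm light to close the channels and repeat the test under infrared. If climbing recovers, improve the shielding.

If it stays poor, switch to 5xUAS Aion at the same landing site. Confirm normal unlit climbing, inhibition after 460 nm light, and recovery after closing. The case for 5xUAS rests on one type of larval neuron, so these checks matter in adults.

If all genotypes climb alike from the outset, examine fly age, retinal, and light delivery instead.

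Do not reduce every opsin by default. For KCR1, begin with the validated 20xUAS lines, as 5xUAS is untested, and run the same control comparison.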